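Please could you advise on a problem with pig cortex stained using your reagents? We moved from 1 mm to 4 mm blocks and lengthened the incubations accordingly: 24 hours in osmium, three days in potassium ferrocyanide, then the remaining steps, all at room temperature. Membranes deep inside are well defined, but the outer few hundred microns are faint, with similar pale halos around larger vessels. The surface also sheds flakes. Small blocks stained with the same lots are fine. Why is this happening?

The likeliest cause is too long in ferrocyanide. Three days at room temperature can strip bound osmium and weaken the most exposed tissue, which explains the pale surface, vessel halos and flaking. Your good cores and small blocks argue against poor penetration or faulty reagents.

Keep the osmium step, but time the buffered ferrocyanide separately. Safe times vary, and too short a bath can leave weak core contrast. Compare 12, 18 and 24 hours at room temperature on spare blocks, each followed by more osmium, and choose the shortest giving even EM contrast across a central cut. Alternatively, follow a validated large-sample protocol in full, such as one using long rinses and 48 to 72 hours of ferrocyanide at 4 °C.

If flaking persists, cool the osmium, allowing extra time, and step gradually from buffer into water. Slabs 2 mm thick are a good fallback.

The existing rims are unlikely to recover, so trim them away and use the interiors.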